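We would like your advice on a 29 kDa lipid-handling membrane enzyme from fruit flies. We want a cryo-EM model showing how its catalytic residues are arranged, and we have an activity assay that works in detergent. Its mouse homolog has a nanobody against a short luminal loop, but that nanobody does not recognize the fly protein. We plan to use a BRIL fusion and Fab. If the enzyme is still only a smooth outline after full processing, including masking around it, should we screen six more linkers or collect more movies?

Move the mouse protein's nanobody-binding loop into your fly enzyme before doing either. Careful linker design does not ensure an interpretable target. In human MTCH2, BRIL comes out clearly while the target remains unbuildable, and a relative's loop bound by an enlarged nanobody brings the map to roughly 3–4 Å. A firmer hold on the target is the likely reason. Your enzyme and nanobody are an untested pairing, so treat this as the best next attempt. Since you would already have tried masking, I would proceed as follows.

1. Align the two proteins and locate the fly loop at the position of the mouse epitope. It should be about the same length, poorly conserved and tolerant of mutation. Replace it with the mouse loop in a construct without BRIL.
2. Modify the nanobody's framework so that it binds NabFab, a universal anti-nanobody Fab. Purify that nanobody, NabFab and an anti-Fab nanobody. Together they supply the bulk needed to align the particles.
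3. Purify the chimera. The MTCH2 conditions, 2% undecyl maltoside to solubilize and 0.07% to purify, are a starting point.
4. Run your activity assay alongside the native enzyme, because you have sacrificed one of its loops.
5. Combine enzyme, nanobody, NabFab and anti-Fab nanobody in molar proportions of 1:1.5:2:2.5. Leave them overnight at 4°C, separate the complex by size exclusion, and examine the peak on a gel.
6. Vitrify the complex at 3.4–5.9 mg/ml. Complete the processing with global CTF refinement, reference-based motion correction and nonuniform refinement, followed by local refinement masked on the enzyme.

You are looking for an active enzyme at step 4 and all four components eluting together at step 5. Redesign the graft if it misses either. Once it meets both, give that complex the microscope time you had reserved for the six linkers.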